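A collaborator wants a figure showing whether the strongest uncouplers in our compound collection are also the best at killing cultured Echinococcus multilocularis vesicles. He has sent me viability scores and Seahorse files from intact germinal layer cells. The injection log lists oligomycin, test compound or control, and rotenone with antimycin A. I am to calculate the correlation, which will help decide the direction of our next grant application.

Each reading sums mitochondrial and other oxygen use, and the closing inhibitors separate them only if they work. These cells may respond to uncouplers yet ignore those inhibitors, so ratios built on the subtraction could fill my correlation with noise. Evidence comes from a single laboratory, so I will check verified stocks against vehicle.

If respiration holds steady, I will skip the subtraction and plot viability against each compound's fractional rise, calculated per well as (post-injection rate − pre-injection rate) / pre-injection rate. I will label that axis "uncoupling" only after TMRE confirms lost membrane potential.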